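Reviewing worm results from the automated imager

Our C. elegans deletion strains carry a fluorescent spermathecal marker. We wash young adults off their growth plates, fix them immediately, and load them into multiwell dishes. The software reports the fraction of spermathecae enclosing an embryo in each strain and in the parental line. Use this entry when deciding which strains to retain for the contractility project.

Fixed worms reflect transit during free movement, which can look normal even in strains that usually fail when immobilized.

1. Retain strains with elevated fractions, since these suggest trapping or slow passage.
2. Film early ovulations in live, immobilized animals from the remainder, because movement may conceal weakness, although this explanation is untested.
3. Compare failures, including unfinished transits, with identically mounted parental worms. These must nearly always succeed, or the mounting is suspect.
4. Retire strains only after normal counts and movies, because the imager alone cannot clear them.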